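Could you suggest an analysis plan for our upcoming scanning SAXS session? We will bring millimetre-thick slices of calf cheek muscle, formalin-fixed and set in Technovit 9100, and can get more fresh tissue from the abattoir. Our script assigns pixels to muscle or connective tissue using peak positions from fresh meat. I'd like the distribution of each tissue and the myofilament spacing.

Run as it stands, your script would report almost no connective tissue and would miss or mislabel the muscle reflections. Embedding in this resin removes collagen's D-period peaks, while the myofibril pair broadens and moves to about 1.4 times its fresh q. A blank collagen map would say nothing about collagen content.

Little material underlies this, so check your protocol before the session. Divide one fresh cheek sample into three pieces with visible connective tissue. Leave one unprocessed, stop one just short of embedding, and embed the third. Scan across a wide q range at your working thickness and exposure. Don't skip the embedded piece, because ethanol alone suggests the opposite outcome, removing muscle peaks and sparing collagen's higher orders.

For the slices, examine summed meridional and equatorial profiles first. Fit any muscle pair with two Gaussians, trying 1.4 times your reference positions, and confirm a ratio near √3. Report those spacings as altered by processing.

For the tissue distribution and near-native spacing, bring unembedded, formalin-fixed slices in sealed holders.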